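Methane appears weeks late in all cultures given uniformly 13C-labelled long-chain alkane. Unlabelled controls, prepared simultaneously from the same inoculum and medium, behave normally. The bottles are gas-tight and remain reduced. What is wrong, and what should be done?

Probably nothing is wrong. Methanogenic cultures can start one to two months later on uniformly 13C-labelled long-chain alkanes such as hexadecane, even though the ordinary carbon isotope effect is only a few percent. The cause is unknown, and the delay varies.

Keep the cultures and follow their methane, allowing up to about twice the usual incubation. Harvest each treatment at the same conversion (methane above unfed bottles, divided by theoretical yield). A shared date would give less labelled DNA and compare different growth stages.

Meanwhile, rule out three faults.

1. The stock may contain residual solvent or synthesis by-products. Check chemical purity by GC-MS, since isotopic purity says nothing about this. If contaminated, pass it through silica in hexane and evaporate the solvent completely, or request another lot.
2. The alkane may be less accessible. Long-chain alkanes barely dissolve, so a lump degrades much more slowly than a film. Confirm the chain length and dose, then coat both substrates identically onto sterile sand or glass fibre filters.
3. The controls may have a head start from carrier solvent or degradable impurities. Compare their early methane with that of unfed bottles, and check that alkane is actually disappearing.

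If doubt remains, set up small duplicate cultures with labelled alkane, unlabelled alkane and both together at full dose, all coated identically. A delay in the mixture suggests an inhibitor. A normal mixture with a slow labelled culture points to the label itself, once dose and control stock are checked. If all match, delivery was probably responsible.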